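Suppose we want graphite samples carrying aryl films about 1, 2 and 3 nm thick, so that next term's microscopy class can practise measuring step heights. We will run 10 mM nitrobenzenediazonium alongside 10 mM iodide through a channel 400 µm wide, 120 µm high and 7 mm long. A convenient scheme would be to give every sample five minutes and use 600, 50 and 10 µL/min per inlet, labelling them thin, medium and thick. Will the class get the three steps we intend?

Your "thick" sample would match your "thin" one. In five minutes, both 10 and 600 µL/min leave a monolayer, about 1 nm, while 50 µL/min gives about twice that in the middle of the channel. Slow flow takes an hour to nearly catch up. To go thicker, you stay at the intermediate flow and add time, generously, since growth slows after the first layer. So make the set with five minutes at 600, five minutes at 50 and two hours at 50 µL/min, and have the class measure on the centreline, halfway along.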